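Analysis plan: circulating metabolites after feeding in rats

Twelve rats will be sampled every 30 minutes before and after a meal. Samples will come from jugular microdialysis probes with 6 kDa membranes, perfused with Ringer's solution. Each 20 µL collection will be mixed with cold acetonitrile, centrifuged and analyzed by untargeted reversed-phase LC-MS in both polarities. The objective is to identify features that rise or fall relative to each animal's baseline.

The standard acetonitrile preparation will be used unchanged. Pretreatment with 1% formic acid is worth considering when serum or plasma is precipitated, because metabolites held by carrier proteins are thought to be lost as those proteins come out of solution. Here the probe membrane excludes albumin and similar carriers, and the perfusate supplies none. That route of loss is therefore absent.

Each collection will receive 80 µL of cold acetonitrile containing internal standards. After mixing and chilling, tubes will be spun at 16,000 × g for 15 minutes at 4 °C. Equal portions of supernatant will be evaporated and redissolved in the initial eluent. The early, salt-rich part of each run will be diverted to waste.

Perfusate blanks and pooled dialysate will undergo the same handling, and injection order will be randomized within each animal. Features dominated by blank signal or varying by more than 30% in the pool will be removed. Log intensities will be modeled against time with animal as a random effect and false discovery rate control. Results will represent relative changes in unbound metabolites.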